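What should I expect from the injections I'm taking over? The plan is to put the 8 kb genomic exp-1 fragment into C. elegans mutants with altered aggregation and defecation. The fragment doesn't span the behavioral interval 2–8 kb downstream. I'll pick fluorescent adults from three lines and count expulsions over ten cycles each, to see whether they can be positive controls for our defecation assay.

Arrays get lost between generations, but picking fluorescent animals keeps noncarriers out of my counts.

More striking is that the construct leaves out known regulatory territory. A mapped site may be only part of what is missing, since sequence shared between strains escapes mapping. For exp-1 aggregation this matters: even single fosmids fail, while an overlapping pair covering some 70 kb succeeds, probably by adding enhancers or averting silencing. My animals will very likely stay mutant for that behavior.

To mislead me, though, the omission would have to affect what I measure. I'm asking only about defecation, which this fragment rescues, and I will conclude nothing about social behavior. I expect expulsions to return toward the wild-type frequency, with marker-only mutants remaining defective. I'll inject the 8 kb fragment as planned and count the cycles.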